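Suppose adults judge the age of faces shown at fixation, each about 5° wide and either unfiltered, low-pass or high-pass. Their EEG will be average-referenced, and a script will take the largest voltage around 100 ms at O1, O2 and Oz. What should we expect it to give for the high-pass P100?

A maximum measures a P100 only if the waveform peaks positively. High-pass faces can peak negatively at these sites, so the script may return merely a trough's edge. Averaging sums signed voltages, so collapsing conditions can conceal this.

It follows that polarity needs checking in each condition, especially as labs' results differ, including on the high-pass P100's relative size and timing. Assume no order. Measure every condition at PO7 and PO8, confirm positive peaks there, and use one window covering them all, running beyond 140 ms if needed.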